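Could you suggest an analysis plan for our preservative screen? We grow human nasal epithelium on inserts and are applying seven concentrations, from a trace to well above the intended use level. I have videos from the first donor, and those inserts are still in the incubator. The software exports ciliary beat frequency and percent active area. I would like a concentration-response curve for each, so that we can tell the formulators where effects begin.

Both exports arise from flickering pixels: active area counts how many flicker, and frequency describes how fast. Debris or detached ciliated cells may flicker too, so a largely dead insert can pass an area threshold and make your highest concentrations look mild. Establish survival before fitting anything.

Test the filmed inserts themselves. Save basolateral medium for lactate dehydrogenase (LDH), film, wash, measure resistance, run resazurin, and fix representatives for histology. Calculate viability as 100 × (sample − blank)/(vehicle − blank), matching vehicle controls by donor and run.

Call an insert destroyed when low viability is backed by high LDH, barrier collapse or cell loss. Resistance or LDH alone is insufficient. No cutoff is validated, so start at 50%, check it against pilot histology, and lock it.

Remove destroyed inserts from both fits and report them by concentration as cytotoxic. Keep low active areas from survivors, but fit their frequencies only where area exceeds the noise floor and you can see beating. Finally, refit at 30% and 70% cutoffs and with every insert included to see whether your advice to the formulators changes.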